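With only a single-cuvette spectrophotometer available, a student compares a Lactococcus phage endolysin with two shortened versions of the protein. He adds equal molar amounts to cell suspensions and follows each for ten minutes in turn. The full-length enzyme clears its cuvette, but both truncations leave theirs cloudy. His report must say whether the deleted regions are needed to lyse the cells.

Calling the truncations inactive could mistake late lysis for none.

**What might he have missed?** Impaired endolysins can idle for over an hour, then clear a suspension quickly.

**How should he measure?** He should rotate all cuvettes, including an enzyme-free control, through the instrument for at least three hours, mixing regularly. That duration is only loosely established, so unfinished curves need longer.

**What should he report?** Each control-corrected curve supplies two values. The steepest downward slope is the maximal rate, and extending that line back to the starting absorbance gives the lag.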